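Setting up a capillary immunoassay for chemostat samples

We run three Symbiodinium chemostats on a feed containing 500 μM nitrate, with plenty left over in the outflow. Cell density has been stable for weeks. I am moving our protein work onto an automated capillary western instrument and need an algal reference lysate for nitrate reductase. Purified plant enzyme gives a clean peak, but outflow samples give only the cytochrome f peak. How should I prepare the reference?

Best answer: Take cells off the feed, starve them of nitrogen, and return nitrate a few hours before lysis. That transition makes nitrate reductase (NR) accumulate. Your chemostats maintain steady, replete growth, in which NR can be undetectable even as the cells live on nitrate. Capillaries face the same shortage of target as membranes.

Withdraw growing cells from all three vessels, keeping them separate and reserving some as replete samples. Wash the remainder into nitrogen-free medium and hold them in flasks for four days. Sample this baseline, then make three portions per flask, one with 500 μM nitrate, one with 500 μM ammonium and one without nitrogen. Illuminate them at roughly 150 μmol photons per square metre per second. Avoid shading or ammonium carryover in the nitrate portions, since either reduces the response.

Collect at hours three and six. Lyse straight away, because cells removed from nitrate can lose the signal within six hours. The schedule has support from only a narrow range of strains, so vary it in a pilot and choose your reference from a time that reliably rises above a low baseline.

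Run that lysate and the plant enzyme with every batch. Calculate relative NR as the background-corrected NR peak area divided by the corresponding cytochrome f area. Look near 110 and 32 kDa respectively, allowing for apparent sizes to shift in capillaries, and verify the NR peak by peptide competition.

Should the plant peak ever disappear, fix the assay. Should it persist while induced lysates stay flat, investigate the induction, the extraction and whether the antibody recognises algal NR. Once both positives and cytochrome f behave, a flat outflow trace most likely indicates low abundance.

Finally, RNA is no substitute for checking the protein, as it often holds steady during induction. Peak area also includes inactive enzyme, so measure activity or isotope incorporation if you need to establish assimilation.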